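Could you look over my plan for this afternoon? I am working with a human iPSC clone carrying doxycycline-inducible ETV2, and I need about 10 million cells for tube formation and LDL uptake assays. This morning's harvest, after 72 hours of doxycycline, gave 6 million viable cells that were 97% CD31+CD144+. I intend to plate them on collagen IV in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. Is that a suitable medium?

Yes, go ahead with that recipe. Standard B-27 contains insulin, which would concern me if you were still converting pluripotent cells with ETV2 alone. At that stage insulin lowers purity, and dense cultures in plain DMEM/F12 work best. Your cells have finished induction and are already 97% double-positive. They now need support for growth, and keeping them in plain medium would only cost you cells.

Plate them promptly on collagen IV, leaving room to divide, and record the number seeded. Check attachment tomorrow and look for an even endothelial monolayer. After two days, detach with Accutase, count viable cells, and repeat the CD31 and CD144 stain. Multiply the count by the double-positive fraction to see whether you have reached 10 million. That target is reasonable, since these cells can multiply a few times over, although growth varies between clones.

Record the new purity separately from this morning's value. Then run both assays on the expanded cells, ideally beside a primary endothelial control, because surface markers alone establish neither function nor maturity.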